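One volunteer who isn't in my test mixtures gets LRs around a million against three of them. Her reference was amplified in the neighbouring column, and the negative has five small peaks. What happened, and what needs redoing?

Her reference most likely got into the neighbouring wells, either during PCR setup or when the CE plate was loaded. Compare the negative's five peaks with her profile, looking below threshold too, and check whether the three mixtures sat nearest her well. A match would mean the software is correctly detecting her DNA.

To find the step, prepare a fresh CE plate from the original PCR products, since reinjecting the old plate won't distinguish them. If her alleles disappear, it happened at loading or injection, and you only need to redo the CE and analysis. If they remain, reamplify the mixtures with fresh reagents and new controls. If she's still there after that, test the donor extracts and remake the mixtures from clean stocks. Should the peaks not be hers, compare them with staff and the other samples, and check for a sample swap or a relative among your donors.

Repeat everything covered by that failed negative from the affected step, including mixtures that look fine, and recalculate the LRs. Keep the affected data out of your results and any model calibration, but record the incident. Next time, amplify references on a separate plate, or add them last, well away from mixtures you've already capped.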